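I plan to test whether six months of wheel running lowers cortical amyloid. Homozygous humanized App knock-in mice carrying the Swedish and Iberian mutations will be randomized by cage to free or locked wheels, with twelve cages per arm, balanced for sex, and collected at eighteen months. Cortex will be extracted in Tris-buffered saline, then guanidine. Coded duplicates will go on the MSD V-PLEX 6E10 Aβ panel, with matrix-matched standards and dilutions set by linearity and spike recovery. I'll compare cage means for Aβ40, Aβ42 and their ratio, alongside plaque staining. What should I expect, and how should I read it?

By eighteen months I should have established cortical plaques, with most Aβ in the guanidine fraction and Aβ42 far exceeding Aβ40. The Swedish mutation raises production and the Iberian mutation shifts cleavage toward Aβ42. Neither alters the 6E10 epitope in the humanized sequence, so recognition should be sound. Although 6E10 also binds APP fragments, the end-specific capture antibodies should keep those from being counted as Aβ.

The imbalance between peptides could matter, since they share a well and a detection antibody. With too little dilution, Aβ42 could saturate its spot or tie up antibody, and guanidine could inhibit binding. With too much, Aβ40 could vanish into background. My linearity and spike recovery checks test exactly this for each peptide, and the standards are matrix-matched. Aβ40 may still fall below quantification, particularly in the Tris fraction, in which case that ratio is simply not estimable.

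A plateau in deposition could hide a benefit, but this line accumulates amyloid slowly and should still be adding it between twelve and eighteen months. Running is more likely to slow that addition than remove existing plaques, so I expect a modest reduction at most, and would not be surprised by none. Older mice run less, and cagemates may share a wheel unevenly. That could weaken the effect, but cage means still give a fair test of wheel access. Twelve cages per arm should detect a difference of roughly 1.2 between-cage standard deviations, leaving smaller effects uncertain.

I will go ahead as designed. Lower guanidine-fraction Aβ42 together with lower plaque burden would support reduced deposition. A change confined to the Tris fraction would suggest a shift in the soluble pool, while a ratio change alone could reflect its small denominator and would not show less amyloid. If the arms look alike, the confidence interval will tell me how large a benefit I can exclude for running begun in midlife.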